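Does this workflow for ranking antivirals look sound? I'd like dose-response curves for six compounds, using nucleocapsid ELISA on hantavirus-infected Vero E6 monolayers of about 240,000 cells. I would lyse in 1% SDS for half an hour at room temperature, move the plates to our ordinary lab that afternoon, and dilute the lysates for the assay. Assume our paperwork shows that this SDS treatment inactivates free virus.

Unheated 1% SDS can pass on free hantavirus and still leave infected monolayers infectious. Your paperwork therefore doesn't cover these plates, and moving them could take live virus into the ordinary lab.

Switch your starting protocol to 100 µl of 0.5% NP-40 substitute per aspirated well, for 30 minutes at room temperature. That gentler treatment leaves Tula, Andes and Hantaan viruses undetectable in such monolayers. You'll have to check whether it suits your ELISA.

Then validate your actual buffer on three of the most infected wells, probably the no-drug ones. Wash out the detergent by 100-kDa ultrafiltration (two rounds, about 25,000-fold overall), grow what remains on fresh cells for 7–9 days, and do an immuno-plaque assay on the supernatant. Keep passaging the negatives. Your two controls, PBS-treated infected cells and processed uninfected lysate with a low virus spike, must both come up positive. One positive treated well fails the protocol.

This takes over two weeks. Until you have a pass and biosafety approval, run the ELISA inside containment and handle the plates as infectious.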